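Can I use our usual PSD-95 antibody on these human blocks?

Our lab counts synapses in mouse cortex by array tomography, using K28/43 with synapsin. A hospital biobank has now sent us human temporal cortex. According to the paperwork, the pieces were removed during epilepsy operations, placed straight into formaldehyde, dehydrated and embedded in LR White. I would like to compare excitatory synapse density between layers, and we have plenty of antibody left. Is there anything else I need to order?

Go ahead with K28/43. What matters is how the tissue was obtained and processed. This clone can give almost no specific signal in resin sections of autopsy cortex, where you would start with its sibling K28/77. It also produces heavy nonspecific labeling in tissue treated with osmium. Your pieces came from living patients and went from formaldehyde into LR White without osmium, and K28/43 works well in that material. You have no reason to shop for a replacement.

Cut serial 70 nm sections from a few patients and titrate as you normally would. Look for puncta that continue through at least two sections, sit next to synapsin and stay out of nuclei, and check that they agree with an independent PSD-95 antibody. Mask lipofuscin, since its autofluorescence can be mistaken for staining. Then divide the number of synapsin-paired puncta by the imaged volume in each layer.

If you later add autopsy cases, test K28/77 on them and use a single clone for the whole comparison.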